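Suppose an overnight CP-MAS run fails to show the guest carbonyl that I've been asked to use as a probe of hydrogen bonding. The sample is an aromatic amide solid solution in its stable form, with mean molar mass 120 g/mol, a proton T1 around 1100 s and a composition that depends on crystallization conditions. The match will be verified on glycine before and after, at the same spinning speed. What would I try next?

Most people would blame the cross-polarization match, but the glycine checks cover that. What matters more is how rarely the measurement can be repeated. When every reading needs a long recovery, little averaging gets done, and even quadrupling the time only doubles the sensitivity. My night would contain about 33 scans, and I might blame the missing carbonyl on disordered hydrogen bonds when it was simply under the noise.

So I'd shorten the recovery, without solvent, to protect the composition. Dry milling with a copper salt can bring such a T1 down to roughly a second while leaving the polymorph alone, probably with spin diffusion relaying the relaxation.

I'd add 1.8 mg of anhydrous CuCl2 per 100 mg, or 1.6 mol%, and mill for 30 minutes at 30 Hz. I'd compare powder patterns before and after for shifted peaks, new phases and a halo. If they agreed, I'd remeasure T1 and repeat the night with a delay 1.3 times as long as that value.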